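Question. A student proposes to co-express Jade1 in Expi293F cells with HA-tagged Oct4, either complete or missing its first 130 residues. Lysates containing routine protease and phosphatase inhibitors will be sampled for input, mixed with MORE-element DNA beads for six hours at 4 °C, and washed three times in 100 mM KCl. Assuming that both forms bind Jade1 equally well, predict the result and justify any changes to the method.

Model answer. The comparison assumes that two different molecules survive a long procedure equally. Where breakdown continues after sampling, the less stable one is under-represented at the end. Drug analysts meet this when a metabolite present in fresh plasma is absent from extensively processed extracts, probably having decomposed along the way.

Here the extended step is binding in lysate, and the deletion may expose a region that invites attack. If enough of it is lost, the truncation will bring down less Jade1 despite a healthy input band, falsely implying that the N-terminus is required. The size of the loss is unknown.

On the limited evidence available, this construct is selectively degraded in cold lysate, probably by the proteasome, against which routine inhibitors are weak. The student should also add fresh MG-132 at 20 µg/mL to every lysate, including controls, and maintain it throughout binding. Whole-reaction blots should show that both baits and Jade1 persist. The MORE site should stay, since it supports recruitment better than a simple octamer. Finally, bound Jade1 must be divided by input Jade1, because full-length Oct4 can lower the partner's level and make the protected truncation look better than it is.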